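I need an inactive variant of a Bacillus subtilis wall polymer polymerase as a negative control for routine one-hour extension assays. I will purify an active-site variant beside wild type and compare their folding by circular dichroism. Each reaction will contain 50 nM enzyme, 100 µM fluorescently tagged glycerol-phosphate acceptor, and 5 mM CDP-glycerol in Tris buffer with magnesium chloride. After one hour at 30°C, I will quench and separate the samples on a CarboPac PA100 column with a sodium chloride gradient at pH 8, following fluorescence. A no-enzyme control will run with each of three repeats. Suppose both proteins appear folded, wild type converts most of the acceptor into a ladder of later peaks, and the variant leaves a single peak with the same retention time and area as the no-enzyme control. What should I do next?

A negative control for this assay has to leave the acceptor unextended for an hour under conditions in which wild type clearly extends it. Converting most of 100 µM acceptor with 50 nM enzyme takes more than a thousand additions per enzyme molecule, and a ladder implies more still. The substrates, magnesium and buffer are therefore working, and there is plenty of room to see a loss of activity.

Could the variant's single peak conceal product? Each added glycerol phosphate brings another negative charge at pH 8, which should hold the product longer on an anion exchanger. The wild-type ladder shows that this gradient separates extended species, so even a variant that stalled after one addition should give a shifted peak or a shoulder. Very long chains might stay on the column, but they would take their fluorescent tags with them and reduce the acceptor peak. Its area matches the no-enzyme control, so any such loss must be within the scatter of my repeats.

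The fluorescence follows only the acceptor, so I would miss hydrolysis of CDP-glycerol that transferred nothing to it. That would matter if I were claiming that the variant had lost all catalytic chemistry, but it does not affect its use as a control for extension. Similarly, a trace of activity might emerge overnight or with much more enzyme, but my routine assays involve neither. Circular dichroism cannot exclude a small local distortion, although it does make gross unfolding unlikely. Together with the parallel purification, that makes the variant a reasonable match for the wild-type preparation.

I am confident in the limited conclusion that this variant gives no detectable extension at 50 nM in one hour at 30°C. Three repeats, each with its own no-enzyme comparison, support that directly, and further characterisation would use time and protein without being likely to change my choice. I will adopt the variant as the negative control, describe its inactivity in those terms, and start the routine assays.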